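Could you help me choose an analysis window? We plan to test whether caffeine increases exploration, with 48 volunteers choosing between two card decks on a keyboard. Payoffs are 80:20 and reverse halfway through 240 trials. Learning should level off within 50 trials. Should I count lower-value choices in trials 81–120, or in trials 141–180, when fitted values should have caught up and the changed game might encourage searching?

Ask what else could produce the choices you count in each window. When a score responds to two traits, a treatment that strengthens either gets reported under the one name. Microscopists meet this when measuring height with a hovering pipette: the gap depends on surface charge, so a charge difference reads as extra thickness. They can escape by measuring between identically charged surfaces.

Your hidden contributor is habit. If caffeine strengthened it, the later window would show more "exploration" with no additional searching at all.

Use trials 81–120, after confirming that the learning curves are flat. Habit and value favour the same deck there, which makes it the cleaner measure. After reversal, the lower-valued deck is usually the one people used to prefer, and their pull towards it can last dozens of trials beyond the correction of fitted values. Keep the later window as a secondary analysis, separating returns to the old deck from lower-value choices of the new one, with denominators for each. If caffeine makes choice generally more random, both phases should show an increase.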